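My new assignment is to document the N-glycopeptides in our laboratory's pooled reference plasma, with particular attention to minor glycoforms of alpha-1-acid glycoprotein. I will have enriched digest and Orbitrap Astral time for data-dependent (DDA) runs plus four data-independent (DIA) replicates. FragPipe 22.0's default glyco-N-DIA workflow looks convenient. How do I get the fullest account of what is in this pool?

If I rushed this, I could call a glycoform absent when the software had never looked for it. The default workflow loses close to half of the DDA glycopeptide identifications on the way into its library, and the DIA search cannot go beyond that library.

So my main decision is to search the DIA files directly in Byonic 5.5.2. I can expect about twice the library's unique matches per run, and about four times what DIA-Umpire and MSFragger would give. I won't bother passing the files to MSFragger as DDA, which in hands-on experience returns next to nothing.

On the instrument I need 3 Th windows spanning m/z 955–1655 and 30% normalized collision energy. In Byonic I need a plasma protein database, up to two precursors per scan computed from MS1, a 10 ppm precursor tolerance and a 20 ppm fragment tolerance. I'll cut each run at a 1% peptide false discovery rate and accept what appears in at least two of the four.

That cutoff doesn't vouch for glycans. For the minor glycoforms, I'll check the monoisotopic peak and the peptide-containing Y ions myself. I also won't call the list complete, since Byonic misses around 40% of library hits, and part of its lead could come from its smaller database and different error control.

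If anyone wants quantities, I'll audit the library first, because Byonic's advantage is established only for identification. I'll reduce the library and DDA results to unique peptide-glycan pairs at identical thresholds, then compare retention of similarly scoring pairs with and without UniMod identifiers. That export depends on those identifiers is still only a guess. If unlisted glycans alone vanish, I'll try extending the UniMod table or swapping builders, and audit again. Other big losses send me to the export filters. If both groups mostly remain, I'll keep the library and state that it quantifies a subset.

I'll write the narrow-window method first and base the reference document on the Byonic search.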